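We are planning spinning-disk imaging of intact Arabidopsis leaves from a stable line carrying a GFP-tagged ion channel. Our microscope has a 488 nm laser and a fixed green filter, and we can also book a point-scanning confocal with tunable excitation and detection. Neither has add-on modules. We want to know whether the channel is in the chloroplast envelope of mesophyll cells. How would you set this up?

Most people would overlay the green and red channels and accept a green ring around red chlorophyll as envelope labeling. However, chloroplasts can generate that ring themselves. The artifact is documented in Nicotiana benthamiana protoplasts, and you should not presume that intact leaves or a spinning disk avoid it.

Your most important sample is a GFP-free line grown and mounted exactly like the tagged one. Image many cells from two preparations with identical exposure and laser power. If its rings are absent or much fainter, keep your setup.

If they are similar, those images cannot support the claim. Lifetime imaging would distinguish GFP from background, so borrow access if you can. Failing that, scan excitation and emission on the tunable confocal and reimage both lines, starting at 482 nm excitation and 525–542 nm detection. Those settings can yield clean pictures, although they have not been compared with standard ones on a single microscope. Confirm that genuine GFP remains bright, because the narrow window could lose weak labeling.

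Claim the envelope only if the ring differs from or clearly exceeds background and coincides with an envelope marker. Otherwise, report just the unambiguous sites.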